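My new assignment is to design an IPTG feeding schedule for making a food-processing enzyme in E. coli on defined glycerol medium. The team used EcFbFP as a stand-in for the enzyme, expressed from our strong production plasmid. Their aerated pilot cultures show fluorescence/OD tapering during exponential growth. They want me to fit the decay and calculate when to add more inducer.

A feeding schedule only makes sense if the promoter is really losing activity, and these curves cannot establish that. EcFbFP made at high levels on minimal glycerol can taper by itself. Some of the protein is degraded, and some may stay dark for want of flavin, although that is unconfirmed. Our enzyme need not share either problem, so fitting this decay could have me buying IPTG to correct a reporter artifact.

I will first request iLOV and YFP versions of the production plasmid, in our strain and medium, grown with air across several inducer doses. For each, I will subtract the fluorescence/OD of nonexpressing cells to get c, then fit growth rate μ from ln(OD) and slope s from ln(c) over the same exponential interval. Net fluorescence production per biomass is c(μ + s).

If YFP stays flat, the pilot curves give no reason for a top-up. If YFP falls too, I will test whether extra inducer helps. For future monitoring I will choose iLOV, provided it follows YFP here.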